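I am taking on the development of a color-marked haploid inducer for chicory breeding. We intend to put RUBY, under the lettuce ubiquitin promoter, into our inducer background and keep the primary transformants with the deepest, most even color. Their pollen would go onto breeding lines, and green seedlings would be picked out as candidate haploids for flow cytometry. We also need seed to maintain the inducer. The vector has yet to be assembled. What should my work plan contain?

An inducer is useful only if its pollen works, and that makes me uneasy about choosing on color. In lettuce, solid deep red primary transformants with this cassette can grow well and make yellow pollen, yet they self poorly and fail as pollen donors. Chicory is a relative and could share the problem, so I need to find out before discarding anything.

First, I only need enough color to score seedlings. I'll try the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator. In lettuce it gives pink plants that usually set seed, along with deep red ones that sometimes die or yield nothing. The total harvest might be no better, so these plants get tested too.

Second, I'll keep pink and patchy regenerants and track survival by color. Patchy lettuce can have fully red offspring, so such plants are worth their space.

Third, I'll vernalize untransformed plants to flower alongside them. Chicory is largely self-incompatible, which means I need compatible partners and cannot interpret empty selfed heads without controls.

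Fourth, at first flowering I'll tag about ten selfed heads and ten given wild-type pollen on each of a few red plants and green plants of the same background. I'll also put pollen from both groups onto compatible testers. After two to three weeks, or once the seed has filled, I'll count seed per head and size the later crosses accordingly.

Fifth, while waiting I'll keep wiping compatible untransformed pollen onto the darkest plants and collecting the tagged heads. That recovers progeny in lettuce, though I'll budget for small numbers. I'll genotype offspring for the inducer allele and test their fertility afresh, since some fully red lettuce plants do self in the next generation.

Finally, I'll check that the marker is fixed and consistently visible, or ordinary green hybrids will swamp the cytometry. I'll advance the lines that sire plenty of scorable seedlings, even if they are only pink.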